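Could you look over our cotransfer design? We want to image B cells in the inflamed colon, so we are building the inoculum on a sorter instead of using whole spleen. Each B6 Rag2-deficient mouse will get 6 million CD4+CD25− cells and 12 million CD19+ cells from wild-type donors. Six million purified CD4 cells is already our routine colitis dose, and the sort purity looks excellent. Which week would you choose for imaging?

A CD25-negative gate still admits some Foxp3+ cells, and these can restore regulation when accompanied by B cells and a large conventional CD4 pool. About 1% Foxp3+ cells within 6 million CD4 cells, plus 10 million B cells, can suffice. Your mixture therefore resembles a protective dose of 40 million CD25-depleted splenocytes. Your experience with CD4 cells alone does not carry over, because B cells allow newly converted regulatory cells to accumulate.

I would settle the dose before choosing a week. Stain an aliquot for CD4, CD25, Foxp3 and CD19, then multiply each fraction by the viable total. Since you need the B cells, lower the CD4+CD25− dose to about 3 million.

Pilot that mixture beside your proposed one and your routine transfer, as the threshold is not well established and may vary between colonies. Follow Foxp3 frequency among blood CD4 cells on days 14 and 28, and section every colon on day 28, however well the mice look. If the reduced mixture gives inflammation, image at four weeks.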